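A flask of bacteria making the pigment pyomelanin can go on darkening after its precursor, homogentisate, has almost disappeared. The precursor peaks around the first hint of colour and is probably oxidised quickly. Analyse a satisfyingly brown culture, and you may assign the wrong pathway.

Now consider natural killer cells in mixed blood cultures. Oxygen shortage reduces their interferon output by day 3, yet by day 7 they outperform controls, probably because the controls have divided and weakened. Both experiments keep changing after the informative moment has passed.

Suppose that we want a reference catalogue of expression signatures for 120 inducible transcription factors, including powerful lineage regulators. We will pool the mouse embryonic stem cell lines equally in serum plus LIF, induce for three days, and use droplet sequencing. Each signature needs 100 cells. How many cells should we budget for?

You might say 12,000, but that treats the starting mixture as fixed throughout an unobserved interval. Whatever is cleared or outgrown in that interval will be underrepresented. Our strongly responding cells are the fleeting precursor, and their undifferentiated neighbours are the dividing controls. The catalogue would be thinnest for its most powerful entries.

Here we know why. Potent factors rewrite expression within 12–24 hours, and then their cells proliferate less and die more. A line losing one doubling daily keeps about half its share at day 1 and an eighth at day 3. So move the main harvest to about 24 hours. For that illustrative deficit, budget roughly 24,000 usable cells instead of 96,000, plus controls and a margin. Check the real deficit in a few strong lines, and label the entries as early programs.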